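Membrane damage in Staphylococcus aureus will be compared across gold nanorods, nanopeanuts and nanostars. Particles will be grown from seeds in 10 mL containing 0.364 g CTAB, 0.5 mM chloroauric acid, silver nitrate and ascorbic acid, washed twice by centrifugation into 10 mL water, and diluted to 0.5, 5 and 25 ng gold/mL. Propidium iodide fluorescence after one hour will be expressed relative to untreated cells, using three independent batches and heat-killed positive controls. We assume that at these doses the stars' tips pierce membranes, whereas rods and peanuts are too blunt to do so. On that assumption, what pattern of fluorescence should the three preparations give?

The stars should raise propidium iodide fluorescence above that of untreated cells, increasingly from 0.5 to 25 ng/mL, while rods and peanuts should stay near a relative value of 1. Heat-killed cells should give the highest signal. The dye enters only cells with breached membranes, so on our assumption only the stars will admit it, although their lowest dose may be hard to distinguish from baseline.

CTAB also permeabilises membranes, so its carryover deserves an estimate. The growth solution contains 0.1 M CTAB and about 100 µg gold/mL, which means that even the top dose requires a roughly 4,000-fold dilution. If each wash leaves a generous 5% of the liquid behind, free CTAB falls to about 250 µM in the stock and about 60 nM in the assay. The bound coating, at a fraction of the gold's mass, adds at most a few tens of nanomolar. The total is roughly 0.1 µM or less, well below the several micromolar or more needed to damage S. aureus membranes. Residual surfactant is therefore too dilute to make any of the preparations fluoresce.

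A dose-dependent rise with stars alone, reproduced across the three batches, will be read as shape-dependent membrane damage.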